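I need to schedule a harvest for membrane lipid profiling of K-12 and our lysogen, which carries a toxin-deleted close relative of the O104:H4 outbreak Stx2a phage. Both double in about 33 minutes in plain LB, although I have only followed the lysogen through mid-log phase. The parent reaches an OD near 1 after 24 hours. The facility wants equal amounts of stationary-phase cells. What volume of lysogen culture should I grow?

Matching exponential growth does not guarantee matching yield. Lysogens in this group can crash early in stationary phase to roughly 10-30% of the parent's final OD, apparently by inducing spontaneously. A larger volume could therefore just give you more membrane debris.

Toxin-deleted versions probably crash too, but that is unconfirmed, and Stx2a phages vary: uninduced 933W can yield no detectable phage. Run a 24-hour pilot curve in each candidate medium, comparing phage-to-chromosome qPCR ratios between the exponential starter and final whole culture. If OD falls as the ratio soars, harvest both strains before the decline and calculate volumes from those ODs.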